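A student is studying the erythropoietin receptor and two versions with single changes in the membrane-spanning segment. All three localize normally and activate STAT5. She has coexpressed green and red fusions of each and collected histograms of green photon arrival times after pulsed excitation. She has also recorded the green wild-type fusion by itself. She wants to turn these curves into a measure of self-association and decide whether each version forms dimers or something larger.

An excited donor on variant v decays without acceptor at rate 1/τD(v). An acceptor adds a transfer rate k, so for a single population, 1/τDA(v) = 1/τD(v) + k. The share of excitations transferred is therefore

E(v) = kτD(v)/[1 + kτD(v)] = 1 − τDA(v)/τD(v).

For multicomponent decays, use amplitude-weighted lifetimes in the last expression.

One paired measurement thus contains two unknowns. Substituting the wild-type baseline gives

E(apparent) = 1 − [1 − E(v)]τD(v)/τD(WT).

Algebraically, a baseline about a tenth longer erases about ten percentage points of FRET, while a shorter one inflates it. Distant mutations can come with shifts this large despite flexible linkers and intact signaling. Their origin and prevalence are unknown, so τD(v) must be measured.

The student should therefore transfect all three variants both alone and with matching acceptor in every session. She first compares donor-only values using one compartment and one set of settings. A discrepancy exceeding replicate scatter calls for construct verification and a spectrum, and changed emission means reviewing crosstalk, detection corrections and the Förster radius. Sharing a baseline requires demonstrated agreement well inside the sought effect. Negative efficiencies warn of mismatch.

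Next, let fractions xᵢ of donors transfer at rates kᵢ. Independent decay routes multiply their survival probabilities, so dividing normalized curves gives

ε(t) = fDA(t)/fD(t) = (1 − Σxᵢ) + Σxᵢ exp(−kᵢt).

Intrinsic decay cancels only when fD matches that variant. She fits pooled membrane photons, since cell averages lack this information, includes the instrument response, and adds terms only when residuals demand them. The constant estimates donors without detectable transfer. The remainder have efficiency

E(active) = Σxᵢ[kᵢτD/(1 + kᵢτD)]/Σxᵢ.

A dimer offers just one partner, so extra acceptor raises Σxᵢ while E(active) stays nearly level. Larger assemblies offer several, allowing it to rise. She therefore titrates donor to acceptor from 1:1 to 1:40 at low density and plots E(active) against measured acceptor fraction, using a non-interacting membrane control to exclude crowding. Lower FRET can still mean dimers, and subunit counts depend on the model, so she finishes with an independent test such as co-immunoprecipitation.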